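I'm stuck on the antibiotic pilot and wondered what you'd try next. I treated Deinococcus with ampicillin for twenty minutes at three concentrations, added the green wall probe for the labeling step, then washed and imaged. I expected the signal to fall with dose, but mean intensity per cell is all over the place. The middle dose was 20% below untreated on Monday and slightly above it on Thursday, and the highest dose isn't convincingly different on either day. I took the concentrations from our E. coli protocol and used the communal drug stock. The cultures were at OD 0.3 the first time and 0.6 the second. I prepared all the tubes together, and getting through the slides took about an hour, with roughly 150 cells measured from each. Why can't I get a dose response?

My best bet is that variation in growth and handling is swamping the effect. OD 0.3 and 0.6 cultures may incorporate probe differently, and live cells keep remodelling their walls during that hour of imaging. Plot intensity against imaging time to check for drift. Next time, use OD 0.3 throughout, stagger the tubes, and stop each with ice-cold 70% ethanol for 15 minutes before washing.

There are three other likely contributors:

- The doses may be wrong, since E. coli concentrations needn't transfer and ampicillin stocks deteriorate. Make fresh stock and measure your strain's MIC.
- Twenty minutes is short against a doubling time of roughly two hours. Compare it with 60 minutes, keeping the drug present during labeling.
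- Whole-cell intensity may miss the response. If your probe is a D-amino acid, some incorporation may be ampicillin-insensitive, so measure septal and peripheral signal separately after subtracting background. BADA leaves even growing D. radiodurans septa essentially dark, so it could miss a septal effect. Check that your probe labels septa in live, untreated cells counterstained with Nile Red.

I'd run 0, 1, 4 and 16 times the MIC with a five-minute pulse, including cells fixed before labeling to show nonspecific binding. Once the extremes separate, repeat on three days, treating each day as one replicate. If growth stops but labeling holds up, the probe is a poor reporter for this drug, and I'd score septation and cell shape with Nile Red instead.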